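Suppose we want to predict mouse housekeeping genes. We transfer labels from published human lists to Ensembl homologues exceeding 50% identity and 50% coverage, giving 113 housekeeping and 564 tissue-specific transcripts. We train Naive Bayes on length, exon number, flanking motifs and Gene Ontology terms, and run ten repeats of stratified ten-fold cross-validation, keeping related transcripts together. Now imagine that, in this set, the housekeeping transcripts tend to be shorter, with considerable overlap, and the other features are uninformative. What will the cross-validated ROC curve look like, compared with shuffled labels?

An ROC curve reflects ranking: its area is the probability that we score a random housekeeping transcript above a random tissue-specific one, regardless of class sizes. Here Naive Bayes will favour shorter transcripts, while the other features add a little noise. A different identity cutoff could change our membership slightly, but most mouse–human orthologues comfortably exceed 50%, and the real and shuffled runs use the same transcripts, so our comparison stands.

We therefore expect a curve bowing modestly above the diagonal, with an area of roughly 0.6 to 0.7, depending on the overlap. With shuffled labels, we should see curves scattered around the diagonal, with areas averaging about 0.5.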